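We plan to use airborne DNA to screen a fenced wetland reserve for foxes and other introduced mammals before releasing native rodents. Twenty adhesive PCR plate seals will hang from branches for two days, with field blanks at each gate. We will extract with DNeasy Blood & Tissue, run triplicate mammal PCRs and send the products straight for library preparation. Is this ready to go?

One component is doing two jobs: the surface that traps your sample will also be starting material for the molecular work. Being good at retaining particles says nothing about whether a material gives them up cleanly, and it may contribute substances that upset later reactions.

With plate seals, expect several bands of the wrong lengths. The adhesive may be responsible, but that is unproven. Switching kits, altering lysis time and removing inhibitors do not fix it. How many species such products would reveal is unknown, so you might take a failed assay for a fox-free reserve.

Replace the seals with dry sterile cotton gauze, about 7.5 cm square, on decontaminated steel rings. Keep DNeasy, since cotton's advantage depends heavily on it. Paraffin gauze is a poor compromise, giving about half the taxa on the limited evidence available. Lyse each square whole for an hour without bead beating, add a human blocker to the PCR, and start at 40 cycles. Confirm clean bands of the expected size before ordering libraries. Even cotton detects wildlife sporadically, so check any negative result with cameras before the release.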